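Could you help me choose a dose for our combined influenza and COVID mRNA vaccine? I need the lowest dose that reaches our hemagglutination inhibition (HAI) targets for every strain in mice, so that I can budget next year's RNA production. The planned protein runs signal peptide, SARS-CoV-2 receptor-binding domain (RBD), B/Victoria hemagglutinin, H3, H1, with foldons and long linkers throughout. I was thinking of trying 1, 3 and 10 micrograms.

Move the RBD to the C-terminus before testing doses, so that B hemagglutinin directly follows the signal peptide. A leading RBD can depress B and H3 titers even with your foldons and linkers. Your weakest response sets the dose, so that avoidable loss could inflate the whole budget.

Next, verify full-length secretion and run your three doses alongside the fusion lacking RBD, since support for this order is still thin. Measure HAI for each strain and RBD-binding IgG, then budget from the lowest dose that meets every target.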